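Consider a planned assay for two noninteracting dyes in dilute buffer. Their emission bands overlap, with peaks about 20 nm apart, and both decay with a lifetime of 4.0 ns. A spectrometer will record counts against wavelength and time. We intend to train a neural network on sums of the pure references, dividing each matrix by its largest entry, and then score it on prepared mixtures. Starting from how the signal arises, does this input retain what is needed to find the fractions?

Let the dyes have concentrations a and b, and emission spectra A(λ) and B(λ) per unit concentration. With decay shapes p(t) and q(t), each peaking at 1, the background-corrected signal is

M(λ,t) = aA(λ)p(t) + bB(λ)q(t).

When spectra are similar and lifetimes are distinct, a network trained on such sums with whole-matrix scaling can misjudge real mixtures. In that case, dropping dim channels and scaling each decay to 1 can help, because the decay shapes still carry the composition.

Here both lifetimes are 4.0 ns, so p and q are the same function, and

M(λ,t) = S(λ)p(t), where S(λ) = aA(λ) + bB(λ).

Dividing by the largest entry gives S(λ)p(t)/max S. Overall brightness cancels, but the spectral shape survives. Since A and B peak at different wavelengths, that shape determines the ratio of a to b.

Dividing each channel by its own peak would give S(λ)p(t)/S(λ) = p(t). Every mixture would look the same, and the fractions would be unrecoverable.

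The planned input therefore retains the only information that separates these dyes. Keep whole-matrix normalization and score the prepared mixtures as intended.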